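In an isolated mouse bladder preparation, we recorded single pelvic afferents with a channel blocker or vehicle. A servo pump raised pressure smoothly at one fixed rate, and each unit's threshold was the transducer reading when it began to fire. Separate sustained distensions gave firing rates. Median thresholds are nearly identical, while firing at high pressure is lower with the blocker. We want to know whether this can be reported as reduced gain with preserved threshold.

The usual analysis compares thresholds and reads reduced firing at an unchanged threshold as lower gain. It can fail when thresholds come from widely spaced stimuli, such as von Frey filaments.

To see why, write firing above threshold as R = g × (P − T), with gain g, pressure P and threshold T. If only levels a and 2a are tested, every T between them is recorded as 2a. An unseen increase ΔT then removes g × ΔT of firing, which gets blamed on gain.

Here, however, pressure passed through every value at a common rate, and T was read at firing onset. There are no gaps for a shift to hide in, so the usual analysis applies to the existing recordings.

Compute the threshold difference and its confidence interval for each afferent class. Then estimate g as the slope of sustained firing against P − T. If the interval excludes a meaningful shift and the slope is lower with the blocker, report reduced gain with preserved threshold.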